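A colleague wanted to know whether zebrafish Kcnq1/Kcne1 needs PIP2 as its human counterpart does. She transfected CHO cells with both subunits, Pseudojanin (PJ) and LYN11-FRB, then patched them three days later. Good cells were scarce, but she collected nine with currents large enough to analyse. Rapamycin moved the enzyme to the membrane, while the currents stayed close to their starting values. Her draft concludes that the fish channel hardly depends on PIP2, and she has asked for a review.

The conclusion needs a comparison with cells carrying phosphatase-dead PJ, made before any rapamycin is added. PJ is always active and probably reaches membrane lipids from the cytosol. Expressed with its anchor, it can remove nearly all of a highly sensitive current before recording starts. Her nine good cells may simply be those with the least enzyme, and their after/before ratios cannot reveal current already lost.

I would repeat the work as follows.

1. Prepare channel-expressing cells with nothing added, dead PJ plus anchor, PJ plus anchor, and PJ alone. Add each single-activity variant plus anchor to separate PIP2 from PI4P effects.
2. Choose cells by fluorescence and keep those with tiny currents.
3. Record 10–25 cells per group without rapamycin, two minutes after break-in.
4. Divide end-of-pulse and peak tail currents by capacitance. At each voltage, calculate basal inhibition = 1 − (mean test density / mean dead-control density).
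5. Compare the dead control and PJ alone with channel-only cells. Estimate the anchor's contribution from PJ with and without it.
6. If baselines match, apply rapamycin and compare after/before ratios with time-matched dead controls. Otherwise, report the loss and state that the ratios describe only surviving current.
7. If too little remains for acute depletion, consider a voltage-sensitive phosphatase. Lower or briefer PJ expression might work, but needs a fresh baseline check.

To distinguish silent channels from missing ones, she should measure surface and total protein, with an export blocker as a positive control. A PIP2 reporter such as Tubby cannot vouch for the baseline, because it can stay on the membrane while current is suppressed.

Results differ between laboratories, and recruitment has worked with KCNQ channels, so her own controls must decide. A reduced baseline would suggest low apparent PIP2 affinity without measuring it.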